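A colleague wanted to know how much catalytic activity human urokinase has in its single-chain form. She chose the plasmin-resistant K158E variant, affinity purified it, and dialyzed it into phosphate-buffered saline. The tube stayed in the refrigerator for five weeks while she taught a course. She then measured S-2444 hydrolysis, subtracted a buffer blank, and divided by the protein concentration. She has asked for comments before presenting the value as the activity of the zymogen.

Repeat the measurement with a new batch stored in 10 mM benzamidine, removing this reversible inhibitor just before each assay. Resistance to plasmin does not make K158E uncleavable. Urokinase itself appears to cut after Glu158, exposing the normal activating N terminus. Weeks in the refrigerator can leave a percent or two of active enzyme, which would swamp an intrinsic activity of a few tenths of a percent. A buffer blank cannot correct for that.

She should add the benzamidine directly after dialysis into phosphate-buffered saline, pH 7.4. On each assay day, she should concentrate one aliquot while it is still inhibited, then exchange it into inhibitor-free buffer by size exclusion, since residual benzamidine lowers rates. The assay should follow immediately, with 100 nM protein and 50 µM S-2444 at 37 °C, beside a blank and a two-chain standard. Leftovers should be discarded.

The column cannot remove full-length two-chain enzyme, so every session also needs gels. Bands near 36 and 24 kDa on reduction indicate activation. Bands near 38 and 20 kDa without reduction indicate cleavage at Lys135/Lys136, which does not itself activate.

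From the blank-corrected rate v, total enzyme E, and substrate concentration S, she can calculate the apparent active fraction, f = v / [kcat × E × S / (KM + S)]. Her standard supplies the constants, which should be near 8.5 per second and 44 µM. If fresh protein matches the blank, she should present an upper limit.

The evidence for mutant activation is limited, and month-long protection by benzamidine is unproven. She should therefore plot f against storage time and replace the batch if it rises beyond replicate error, even with clean gels. To check for contamination, she can store an identically purified catalytic serine-to-alanine mutant beside some K158E, both uninhibited. Cleavage of the inactive mutant would implicate a foreign protease.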